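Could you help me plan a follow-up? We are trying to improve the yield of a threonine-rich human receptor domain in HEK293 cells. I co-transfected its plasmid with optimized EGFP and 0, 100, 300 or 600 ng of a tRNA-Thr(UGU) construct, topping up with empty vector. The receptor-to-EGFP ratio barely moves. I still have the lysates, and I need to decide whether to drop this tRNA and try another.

Keep the tRNA until you have looked at each protein separately. A flat ratio is also what you get when both rise together. This tRNA is scarce in HEK293 cells, and you should expect it to increase optimized EGFP, even though the codon table assigns nearly all of that reporter's threonines elsewhere. Wobble reading might explain this, but that idea rests on analogy with yeast.

1. Rerun your lysates with a total protein stain. This is the change most likely to alter your decision.
2. With receptor signal T and total protein L at dose d, calculate [T(d)/L(d)] / [T(0)/L(0)].
3. Repeat the calculation for EGFP and plot both curves. EGFP qualifies as a denominator only if its curve is flat.
4. Average independent transfections, because total protein does not correct for delivery. Measure plasmid uptake if you suspect it changes with dose.
5. Next time, add an EGFP titration without the receptor, plus a separate series with an unrelated tRNA to test specificity.

Base your decision on the receptor curve from step 2.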